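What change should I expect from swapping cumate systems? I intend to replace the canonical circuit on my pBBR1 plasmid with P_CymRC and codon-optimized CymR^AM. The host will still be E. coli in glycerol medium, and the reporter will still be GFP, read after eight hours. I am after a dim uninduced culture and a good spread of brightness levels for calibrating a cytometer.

Best answer. You are adopting an upgraded part for qualities that its upgrade may not have favoured. Making a regulator more responsive can weaken its resting state, so sensitivity and tightness have to be judged separately.

With CymR^AM, expect more uninduced GFP and induction at lower doses, though the fold change isn't established. Your dim standard will move upward, and your old dose series may give fewer distinguishable levels.

The S110G and A171V substitutions cause that extra leak and narrower range on pBBR1. Take the new cassette, with its promoter and codon-optimized gene, but return those positions to serine 110 and alanine 171. That version leaks less than either your present circuit or the evolved one. Titrate it from a few micromolar to about 200 µM, with a solvent-only control, and choose your standards from the graded portion.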